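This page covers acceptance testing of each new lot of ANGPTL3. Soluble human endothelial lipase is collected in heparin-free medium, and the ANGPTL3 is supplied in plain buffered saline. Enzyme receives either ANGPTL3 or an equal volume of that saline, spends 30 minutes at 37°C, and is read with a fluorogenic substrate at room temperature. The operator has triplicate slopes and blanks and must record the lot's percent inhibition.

1. Use the saline tubes as the baseline. They spent equally long at 37°C, so they already account for spontaneous activity loss.
2. Proceed without extra controls. A separate baseline is needed when some samples contain heparin, which can accelerate this enzyme's decay while blocking ANGPTL3. Here, neither the medium nor the additions contain any.
3. Subtract the blanks and average the replicates, so that background does not count as activity.
4. Record 100 × (1 − ANGPTL3 slope / saline slope). The tubes differ only in ANGPTL3, so the ordinary calculation is valid.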